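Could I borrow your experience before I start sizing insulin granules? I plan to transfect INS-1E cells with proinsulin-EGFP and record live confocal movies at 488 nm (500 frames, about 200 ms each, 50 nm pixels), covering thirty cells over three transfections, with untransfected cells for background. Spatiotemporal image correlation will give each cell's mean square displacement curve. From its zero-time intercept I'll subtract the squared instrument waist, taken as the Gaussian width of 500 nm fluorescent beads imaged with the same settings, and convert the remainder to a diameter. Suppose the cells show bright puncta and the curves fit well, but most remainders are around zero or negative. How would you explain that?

My first thought is that granules, roughly 200–350 nm across, are close to the optical blur. But that should leave small positive remainders with some scatter, and yours mostly reach zero or below, which suggests you're subtracting too much. A 500 nm bead isn't a point source, so its image contains the blur plus its own substantial width. You're effectively calculating granule size squared minus bead size squared, and anything smaller than the bead comes out negative, however good the fit. The explanation is your oversized calibration beads. Remeasure the waist with beads of 100 nm or less, using the same width convention as the correlation fit, and recalculate from your existing movies.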